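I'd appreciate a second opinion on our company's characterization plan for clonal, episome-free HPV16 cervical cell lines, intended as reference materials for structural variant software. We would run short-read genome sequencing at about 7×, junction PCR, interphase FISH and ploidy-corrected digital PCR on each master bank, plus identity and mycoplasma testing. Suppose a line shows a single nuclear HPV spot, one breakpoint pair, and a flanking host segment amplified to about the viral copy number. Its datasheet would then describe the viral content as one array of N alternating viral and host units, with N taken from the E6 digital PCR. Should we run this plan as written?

What would these results establish? They would show one apparent viral locus, two virus and host junctions, and similar amounts of viral and flanking DNA. A regular alternating array fits. Is it the only structure that does?

I can mostly set aside free episomes and mixed cultures, since the lines are clonal and episome-free. Ploidy correction handles the obvious counting error. A second large, distant insertion should give another FISH spot.

What about the arrangement within that spot? Interphase FISH can merge separate arrays lying tens or hundreds of kilobases apart. Amplification copies existing junctions, so several blocks could share the same breakpoint pair. Some units could hold two viral genomes while others hold a truncated one. The averages could still match. E6 digital PCR counts E6 targets, which need not equal repeat units.

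Wouldn't sequencing reveal those irregularities? Not reliably. At 7×, one chromosome copy gets about three or four reads per position in a diploid line, and fewer at higher ploidy. The repeated junctions would stand out, while a unique deletion or inversion junction could be missed. Even deep short reads cannot order long, nearly identical units. Junction PCR only finds what its primers anticipate.

Does this matter for your product? Yes. Software that correctly found an irregular structure would be scored as wrong. I am confident that the assays cannot establish the claim. I also think hidden complexity is a substantial risk, because amplified HPV loci are often rearranged.

I would not run the plan as written. Add ultralong-read sequencing of each master bank, and state a unit order and count only where molecules anchored in unique flanking DNA resolve them. Otherwise, report E6 copy number and the confirmed junctions, and mark the array interior as unresolved and excluded from benchmarking.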